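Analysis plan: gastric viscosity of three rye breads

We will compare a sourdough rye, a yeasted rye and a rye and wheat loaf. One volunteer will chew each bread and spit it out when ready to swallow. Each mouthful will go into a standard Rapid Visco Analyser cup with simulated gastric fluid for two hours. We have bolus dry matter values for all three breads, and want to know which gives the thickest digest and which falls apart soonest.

A ranking taken straight from the smooth cup could reflect intact lumps circling with the paddle, and say little about the digests. A cohesive bolus needs something stationary to break against.

We will therefore keep the standard paddle and fix three plastic baffles, each 1 × 1 × 50 mm, vertically to the wall, 120° apart, leaving about 1 mm of clearance. A pilot will check that the paddle turns freely, the fixings withstand warm acid and no lump rides along.

After discarding the first three boluses, we will weigh out 3.1 g divided by the dry matter fraction, add water to 25% solids, and dilute 1:1 with gastric fluid containing pepsin and acid to reach pH 3. Randomised triplicates will run at 120 rpm and 37 °C, logged every second.

Final baseline viscosity will rank thickness, for comparison only, since baffles alter the calibrated geometry. Brief spikes probably mark fragments catching, so we will leave traces unsmoothed and use the time spiking ends as a qualitative guide to disintegration. Wet-sieving the neutralised digests that day will check the breakdown.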